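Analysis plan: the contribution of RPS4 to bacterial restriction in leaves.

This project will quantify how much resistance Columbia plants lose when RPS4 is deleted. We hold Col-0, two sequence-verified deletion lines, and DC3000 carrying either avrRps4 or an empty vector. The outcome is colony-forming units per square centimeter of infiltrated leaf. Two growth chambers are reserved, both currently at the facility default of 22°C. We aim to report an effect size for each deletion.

The natural first choice is to compare genotypes at the default setting, since heat weakens immunity. However, backup resistance can fail at a lower temperature than RPS4 does. Columbia plants without RPS4 may be as resistant as wild type at 22°C, partly through the accession-specific gene SNC1, while being fully susceptible at 24°C.

**Primary condition.** Our main estimate will therefore come from plants raised and infected at 24°C, with a parallel set at 22°C. We will avoid 28°C, which also disables wild-type resistance. Because support for this window is narrow and other laboratories report mixed outcomes, the paired temperatures will test whether it applies here.

**Environment.** Loggers will sit at leaf height. Both chambers will have eight-hour days, 70% humidity and matched lighting within 90–140 µmol photons/m²/s. Independent repeats will swap temperatures between chambers.

**Sampling.** Four-week-old plants of every genotype will receive one strain or the other at 5×10⁴ CFU/mL. Leaves will be sampled on days 0, 2 and 4.

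**Estimation.** For each genotype, day and temperature, we will calculate:

Protection = mean log10 CFU with empty vector − mean log10 CFU with avrRps4.

The nonredundant contribution is Col-0 protection minus deletion-line protection. We will report it with a confidence interval, accession and temperature, without pooling temperatures.

**Decision rules.** Strong, equal protection across genotypes will trigger a slightly warmer retest. Absent protection in Col-0 will prompt checks for excess heat or assay failure. Low empty-vector growth in a deletion line will be read as raised basal defense. A null at 22°C will mean only that no requirement was detected there.

**Follow-up.** If masking appears, we will compare wild type, both single knockouts and the double knockout at both temperatures, considering SNC1 and RPS4B as candidate backups. We will not assume that warming removes every backup.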